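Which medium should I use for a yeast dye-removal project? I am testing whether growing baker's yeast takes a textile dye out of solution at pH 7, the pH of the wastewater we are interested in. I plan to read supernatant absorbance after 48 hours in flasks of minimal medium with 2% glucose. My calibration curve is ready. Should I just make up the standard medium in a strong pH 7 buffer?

No, because strong buffer hampers growth at that pH. Citrate-phosphate delays it considerably at only 35 mM or so. Tackle the source of the acid, which is ammonium consumption. Buy nitrogen base without ammonium sulfate, then add back 2.5 g/L along with 2.5 g/L urea. Keep both, as urea by itself raises pH and can leave the yeast sluggish. The blend grows normally and drifts so much less that 16.5 mM disodium phosphate with 1.8 mM citric acid is enough. Adjust the pH and filter, since autoclaving decomposes urea. Measure pH again when you read absorbance, expecting around 6.5–6.7.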